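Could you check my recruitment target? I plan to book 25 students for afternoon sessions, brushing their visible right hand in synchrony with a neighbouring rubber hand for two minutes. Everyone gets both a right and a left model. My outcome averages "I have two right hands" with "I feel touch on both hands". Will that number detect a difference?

That depends on whether everything in your average responds, because passengers weaken the signal from whatever does. A catalogue of unstable yeast RNAs has a similar problem: some entries, possibly misclassified, barely accumulate when their supposed degrading enzyme is removed, and they distort the class average.

Your passenger is probably doubled touch. On present, limited evidence, it stays high with a wrong-sided hand even as ownership falls. Including it could leave you with about 40% power, so you would more likely miss the effect than find it.

Make ownership alone your primary outcome, tested with a paired t-test, and report touch separately. Add "The rubber hand feels like mine", so that wording alone cannot explain a drop. Assuming a standardised paired effect near 0.6, your 25 students then give roughly 80% power.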